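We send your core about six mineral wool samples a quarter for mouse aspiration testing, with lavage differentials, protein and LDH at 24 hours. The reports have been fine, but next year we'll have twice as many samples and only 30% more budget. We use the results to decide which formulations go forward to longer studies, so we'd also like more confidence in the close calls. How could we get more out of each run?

The biggest saving would come from testing samples in larger batches with shared controls, then spending extra animals only on the close calls. You need the cost per sample to fall by 35%. As an illustration, at six mice per group, testing two samples with their own vehicle and positive controls takes 12 mice per sample, while testing six together takes eight. If your samples already share controls, more of the saving must come from screening.

We would screen each formulation in five mice at one dose that gives a mid-range response in your past data. Each run would also include a larger group given one retained lot of a wool whose longer-term behaviour you know. Expressing results relative to that benchmark makes quarters easier to compare. Neutrophil count would be the main endpoint, with lavage fluid saved for protein on borderline samples. LDH is best run fresh or dropped, since it loses activity on freezing.

We would also tie off and fix one lung per mouse, lavaging the other with a reduced volume. Long mineral fibres can damage tissue yet give modest lavage results, possibly because congested regions release few cells. How often wools do this is unknown, so we would score coded sections for close calls, formulations about to advance and controls. Severe lesions with a modest count would leave a sample unresolved.

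Before starting, we should agree on advance, reject and retest bands, using the variation in your previous reports and rechecking them for single-lung counts. About a fifth of the budget would be reserved for retesting close calls head to head, with eight to ten mice per group and blinded counts. That can resolve roughly twofold differences, but 20% differences will usually remain ties. Adding a day 7 group for those samples shows whether the inflammation resolves.

On your side, supply comparably prepared respirable fractions, with length and diameter distributions and fibre number per milligram. At equal mass, a close call can simply reflect a finer grind.

If the numbers still don't fit, screen first by acellular dissolution at pH 4.5 and 7.4 and drop the slowest dissolvers. This is worth considering anyway, because long-term mineral wool hazard depends heavily on biopersistence, which neither lavage nor histology at 24 hours measures. Send us next year's likely schedule and any longer-study outcomes, and we can check the cutoffs and cost both options.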